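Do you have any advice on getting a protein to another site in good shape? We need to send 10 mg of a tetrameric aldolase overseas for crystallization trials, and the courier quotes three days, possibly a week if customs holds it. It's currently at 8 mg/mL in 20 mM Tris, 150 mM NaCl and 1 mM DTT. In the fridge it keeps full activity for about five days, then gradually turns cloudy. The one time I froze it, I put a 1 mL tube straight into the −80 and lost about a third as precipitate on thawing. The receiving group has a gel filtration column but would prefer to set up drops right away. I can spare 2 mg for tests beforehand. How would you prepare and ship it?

I'd flash-freeze it in small aliquots and ship it on dry ice, provided a trial thaw looks good. Your earlier loss doesn't rule this out, because a 1 mL tube freezes slowly in the −80, concentrating protein and salt between the ice crystals. Five days of fridge life leaves too little margin for customs.

Start with freshly gel-filtered protein if you can, and replace the DTT with 0.5 to 1 mM neutralized TCEP. DTT oxidizes within days, which may explain the clouding. Your spare 2 mg gives five 50 µL samples. Keep one in the fridge, and freeze the others in thin-walled PCR tubes in liquid nitrogen with no additive, 5% glycerol, 10% glycerol or 5% sucrose. Leave them on dry ice for a few days, packed as they would travel. Thaw quickly in your fingers, spin for ten minutes, and compare soluble protein and activity with the starting values. Choose the least additive that gives over 90% recovery, ideally with a clean tetramer peak. Most proteins can go straight into drops with 5% glycerol.

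Freeze the main batch the same way. Put the tubes inside screw-cap containers and heat-seal them in a foil barrier bag, since carbon dioxide can seep in and acidify the sample. Pack ten days' worth of dry ice, roughly 20 kg in a thick-walled box, or use a courier that tops it up. Send it on a Monday with the customs paperwork agreed beforehand, and include some matching buffer.

Ask the recipients to leave the tubes unbagged at −80 for about four days to let any carbon dioxide escape. They can then thaw, spin, check the concentration and set drops, using their column only if they see aggregation.

If every frozen sample fails, send it at 4°C as a suspension in about 70% saturated ammonium sulfate, checking recovery on a little first. Aldolases often keep well this way, though it will need gel filtration on arrival.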